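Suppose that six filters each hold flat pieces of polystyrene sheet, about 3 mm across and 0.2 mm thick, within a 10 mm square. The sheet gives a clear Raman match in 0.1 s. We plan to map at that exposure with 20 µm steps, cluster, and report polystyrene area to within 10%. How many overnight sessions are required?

The schedule assumes that assigned pixels fairly represent area. That assumption fails when much of an object lies in a border too faint to classify. Fast maps can consequently shrink or miss fragments tens of micrometres wide, although laboratories differ, and such samples call for an optical check.

The damage depends on how much of the object is border. These pieces span 150 pixels and have flat, strongly scattering interiors, so none will vanish. Even stripping two pixels from the whole perimeter would remove only about 5% of the area, inside the tolerance.

The ordinary map is therefore suitable. Each square needs 500 by 500 points, or about seven hours of acquisition plus stage movement. Book six nights, one per filter, and multiply each polystyrene pixel count by 400 µm².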